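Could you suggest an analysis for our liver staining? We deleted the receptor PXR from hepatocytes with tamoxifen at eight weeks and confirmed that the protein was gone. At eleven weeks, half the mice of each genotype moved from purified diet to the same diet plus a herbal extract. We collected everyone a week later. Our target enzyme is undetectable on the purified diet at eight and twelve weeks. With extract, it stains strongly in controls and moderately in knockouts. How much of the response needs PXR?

Your existing groups will answer this. I would worry if the diet had induced the enzyme before deletion, since lingering expression could then pass for a PXR-independent response. But your extract arrived three weeks after tamoxifen, and the enzyme was off beforehand, so the knockout staining is new induction.

Go ahead with the ordinary comparison, treating each mouse as one replicate. Within each genotype, subtract the purified-diet mean from the extract mean. Divide the knockout increase by the control increase and subtract that ratio from one. Report this as the PXR-dependent fraction, with a confidence interval.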